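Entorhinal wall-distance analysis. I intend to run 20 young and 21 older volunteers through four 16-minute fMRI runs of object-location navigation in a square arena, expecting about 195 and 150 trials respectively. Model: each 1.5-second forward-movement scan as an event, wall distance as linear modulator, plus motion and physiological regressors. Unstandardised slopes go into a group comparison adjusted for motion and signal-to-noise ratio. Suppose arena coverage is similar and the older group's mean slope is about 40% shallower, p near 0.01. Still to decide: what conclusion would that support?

Let's start with the unequal data, since we have about 23% fewer trials in the older group. If movement events fall in proportion, their slope standard errors grow by roughly 14%. But fewer observations make an unstandardised slope noisier without pulling it towards zero. A t-statistic would shrink, but we aren't comparing those, and similar coverage gives us a similar range of wall distances. This won't produce a 40% gap.

Next we ask whether older vessels simply give less BOLD signal for the same neural activity, which adjusting for signal-to-noise doesn't fully address. That could contribute, but explaining everything would require the older entorhinal response to be only 60% as large across the board. That is a substantial loss for healthy volunteers, and we can gauge it by comparing the overall movement response in the same voxels.

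So we would conclude that entorhinal BOLD activity varies less strongly with wall distance in older adults, by an estimated 40%, with a wide confidence interval. Weaker boundary-related coding is the likeliest reading, especially if the overall response is preserved. We would stop short of claiming a 40% loss of neuronal tuning, or that the difference causes poorer navigation.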